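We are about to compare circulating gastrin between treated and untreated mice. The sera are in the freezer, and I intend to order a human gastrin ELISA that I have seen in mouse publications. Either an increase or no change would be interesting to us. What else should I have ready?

Have sera ready from several mice with proven hypergastrinaemia and from matched normals, and assay those first. A published human kit may fail to tell them apart, making “no change” uninterpretable. Do spike and dilution checks as well, but they cannot establish that mouse gastrin is recognised.

Divide the high group's geometric mean by the normal group's. Proceed only if they separate clearly, by roughly the expected factor. Otherwise, use a mouse-validated radioimmunoassay, keeping unthawed aliquots for it. Support for this caution is limited, and the controls will show whether it applies.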